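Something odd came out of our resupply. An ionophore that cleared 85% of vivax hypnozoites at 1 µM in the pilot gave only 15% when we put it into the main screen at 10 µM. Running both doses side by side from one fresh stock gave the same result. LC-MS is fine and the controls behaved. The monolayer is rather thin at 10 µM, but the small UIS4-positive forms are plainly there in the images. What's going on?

My best bet is that 10 µM is harming the hepatocytes enough that they no longer clear dead parasites. UIS4 staining can outlast viability, so inhibition rises with dose, then falls as toxicity begins. The thin monolayer fits, though the mechanism is unproven.

- If these are remnants, you may see condensed or missing parasite DNA and weak cytoplasmic staining inside the UIS4 ring. Add parasite HSP70 or GAPDH to check, though normal staining doesn't prove survival.
- They could instead be schizonts arrested early enough to fall into your hypnozoite gate, especially if you dose early. Look for lost large forms, a shifted size distribution and multiple nuclei. Later dosing separates the populations better.
- If you divide parasites by hepatocyte number, cell loss will also hide inhibition, so check the raw counts.

Start with your existing images, comparing the small forms at 10 µM with vehicle. Then run eight threefold dilutions down from 10 µM in triplicate, with hepatocyte counts, a parallel ATP readout and a washout arm fixed three to five days later. Inhibition falling away just as host health declines would support the toxicity explanation. If they don't coincide, check precipitation, dispensing and segmentation. Plot every point, but fit without those showing both toxicity and rebound, since they distort the EC50 and understate maximum inhibition. If it stays ambiguous, a longer culture testing for reactivation is the better test of survival.

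Keep the compound, provided it reproducibly inhibits at doses without nuclei loss. Retest other apparent negatives that lost about 20% or more of host nuclei at 1 and 0.1 µM. Most will be simply toxic, but some may be missed hits.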